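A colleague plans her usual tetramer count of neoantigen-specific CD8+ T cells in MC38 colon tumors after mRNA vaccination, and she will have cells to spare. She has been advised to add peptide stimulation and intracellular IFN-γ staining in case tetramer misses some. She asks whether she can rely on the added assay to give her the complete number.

No, she cannot treat it as complete. In DCT-vaccinated B16-F10 melanomas, IFN-γ staining finds more cells than tetramer and reduces the undercount, but it does not establish the total. Although the gap is not established for her tumors, the addition is worth her spare cells. She should run tetramer, peptide and no-peptide aliquots, subtract background, and list both counts, since each assay may miss different cells. For any claim about function, she should skip their ratio and compare the responders' peptide sensitivity, cytokine per cell and degranulation with spleen.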